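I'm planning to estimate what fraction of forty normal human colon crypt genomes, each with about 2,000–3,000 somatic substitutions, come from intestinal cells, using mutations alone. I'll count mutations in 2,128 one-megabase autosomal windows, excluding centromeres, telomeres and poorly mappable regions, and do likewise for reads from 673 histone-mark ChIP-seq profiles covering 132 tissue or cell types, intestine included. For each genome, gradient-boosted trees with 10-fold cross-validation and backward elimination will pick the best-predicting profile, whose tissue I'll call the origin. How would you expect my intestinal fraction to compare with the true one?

The method works because mutations accumulate more densely in closed, late-replicating chromatin. Most of that megabase pattern is shared among tissues, though, so identifying the origin depends on the small part that differs.

Your genomes have only about 0.9–1.4 mutations per window, so I wonder whether that small part is visible. At those counts, Poisson noise is about as large as the mean. If the real rate varies by roughly 30–40% between windows, it accounts for only about 10–15% of the variance in counts. Having 2,128 windows should let you detect the general chromatin relationship, but intestine's advantage over stomach or another epithelium is a small slice of that, probably comparable to the sampling error. With hundreds of competing profiles, a wrong one will often win by chance. Cross-validation cannot supply the missing information, and backward elimination names a winner regardless.

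Would the errors cancel? They can't here, because colon crypts are intestinal epithelium and the true fraction is essentially 100%. Every wrong call lowers your estimate.

So I expect your intestinal fraction to fall below the true one, probably substantially, though I can't give a reliable figure. The non-intestinal calls would be misassignments. I would pool the crypts, giving roughly 100,000 mutations or about 47 per window, and check that intestine wins. Then draw random sets of 2,500 mutations from that pool to see how often the call survives at single-crypt depth.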